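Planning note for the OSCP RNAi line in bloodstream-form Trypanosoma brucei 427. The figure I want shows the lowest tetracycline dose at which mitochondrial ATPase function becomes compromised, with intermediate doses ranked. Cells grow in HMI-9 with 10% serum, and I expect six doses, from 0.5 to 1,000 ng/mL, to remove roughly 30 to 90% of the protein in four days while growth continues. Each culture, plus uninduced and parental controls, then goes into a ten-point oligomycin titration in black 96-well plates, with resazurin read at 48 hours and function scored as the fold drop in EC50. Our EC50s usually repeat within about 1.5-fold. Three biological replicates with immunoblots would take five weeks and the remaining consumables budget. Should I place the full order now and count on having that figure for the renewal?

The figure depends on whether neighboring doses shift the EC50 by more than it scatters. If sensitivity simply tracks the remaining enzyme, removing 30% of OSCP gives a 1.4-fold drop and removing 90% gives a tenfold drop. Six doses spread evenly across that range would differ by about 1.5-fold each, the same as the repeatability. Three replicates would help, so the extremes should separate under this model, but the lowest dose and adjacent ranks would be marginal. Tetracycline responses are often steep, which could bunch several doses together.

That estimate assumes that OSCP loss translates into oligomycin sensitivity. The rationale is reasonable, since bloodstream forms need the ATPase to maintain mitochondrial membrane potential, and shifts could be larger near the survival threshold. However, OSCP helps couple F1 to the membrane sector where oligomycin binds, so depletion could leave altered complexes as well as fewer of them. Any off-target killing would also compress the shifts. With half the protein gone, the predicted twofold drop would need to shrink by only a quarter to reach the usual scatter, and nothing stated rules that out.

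Everything therefore rests on the untested assumption that EC50 falls in proportion to the protein, and the readout should be chosen for the window it really gives. No calculation supplies that window. Limited experimental evidence in these cells indicates that even strong OSCP depletion lowers the oligomycin EC50 only about twofold. Six doses within that span would sit about 15% apart, far inside the 1.5-fold scatter. The same evidence points to carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme and gives shifts of tenfold or more at strong knockdown. The reason for the difference is unproven.

The full order should wait for a small carboxyatractyloside pilot, with oligomycin alongside to confirm the contrast. Use parental and uninduced cells and cultures induced for four days at a low, a middle and the highest tetracycline dose. Run ten threefold drug steps down from the low millimolar range, checking solubility first, and blot the same cultures to see whether depletion is graded.

Release the budget only if intermediate knockdowns separate beyond replicate scatter. The wider window is established only for strong depletion, so the ranking should not yet be promised for the renewal, and any threshold would be the lowest dose with detectable sensitization.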